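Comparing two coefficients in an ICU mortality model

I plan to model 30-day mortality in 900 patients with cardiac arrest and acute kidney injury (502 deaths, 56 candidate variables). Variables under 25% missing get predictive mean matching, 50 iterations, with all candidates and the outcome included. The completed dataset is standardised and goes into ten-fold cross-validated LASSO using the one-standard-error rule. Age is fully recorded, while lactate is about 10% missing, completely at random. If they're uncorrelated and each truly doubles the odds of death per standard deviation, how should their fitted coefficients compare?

Both true coefficients are ln 2, or about 0.69 per standard deviation, so let's ask what treats them differently. About 90 lactate values are imputed, while every age is measured. If those values were filled in without regard to death, lactate's coefficient would weaken by roughly a tenth before penalisation. Here, however, the outcome is in the imputation model and missingness is completely random, so matching should preserve both lactate's spread and its association with death.

Could the particular random draw decide what gets selected? Fifty iterations still give us one completed dataset, and borderline predictors could come and go. But each of these effects lies roughly eight standard errors from zero, while redrawing a tenth of lactate should move its coefficient by only a few hundredths.

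Does shrinkage cancel in the comparison? The one-standard-error rule penalises fairly heavily, but two standardised, uncorrelated predictors with equal effects lose about the same amount, provided neither has a close proxy among the other candidates.

We should expect both to be selected, with approximately equal positive coefficients below 0.69, perhaps 0.4 to 0.55 as a rough estimate. Lactate's will be slightly noisier, and a chance gap of around 0.1 either way would be unremarkable.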